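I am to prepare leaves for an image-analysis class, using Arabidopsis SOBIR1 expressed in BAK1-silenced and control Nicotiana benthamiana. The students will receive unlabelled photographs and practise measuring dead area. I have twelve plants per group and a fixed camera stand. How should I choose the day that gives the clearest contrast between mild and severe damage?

Knocking down a whole partner protein gives me pause, because several functions can disappear together while only one takes the blame. A bacterial deletion can make a dispensable gene seem vital, possibly by reducing expression of the essential genes beside it. Here, silencing BAK1 lowers SOBIR1 protein, unlike inactivating SOBIR1's kinase, so greener leaves needn't mean that each receptor signals less.

But that misleads only someone who assigns the difference to a mechanism. My students are just measuring patches, and a small patch serves equally well whether it comes from scarce receptor or quiet receptor. The best day is the same under either explanation.

I will use ordinary silencing, infiltrate both groups alike, photograph daily under constant lighting, and pick the day with the widest gap in dead area.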